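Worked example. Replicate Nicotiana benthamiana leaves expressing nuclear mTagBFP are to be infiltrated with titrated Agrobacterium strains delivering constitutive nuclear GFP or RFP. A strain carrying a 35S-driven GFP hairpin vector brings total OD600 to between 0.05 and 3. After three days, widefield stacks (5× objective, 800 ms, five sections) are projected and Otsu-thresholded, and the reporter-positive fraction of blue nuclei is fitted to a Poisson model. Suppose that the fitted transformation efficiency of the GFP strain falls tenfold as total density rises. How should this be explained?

Look first at the strain you are using to make up the density. It delivers its own T-DNA, and its GFP hairpin is processed into small interfering RNAs that destroy matching GFP transcripts. As total OD rises, more cells receive the hairpin, and in more copies. Three days is ample for silencing, which can also spread to neighbouring cells. A nucleus can therefore receive the GFP construct and remain dark, and the Poisson fit will count it as untransformed. Hairpin silencing is easily strong enough to produce a tenfold apparent loss.

Dense infiltrations could also stress the tissue and push dim nuclei below the Otsu threshold. Alone, that would require a large general loss of signal, which should show in RFP and probably in the blue nuclei too. It is more likely to compound the silencing by discarding partly suppressed nuclei.

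Bacteria may also really compete for attachment or delivery at high density. That could contribute substantially, but it should affect the GFP and RFP strains similarly.

The likeliest explanation is that the filler is silencing your reporter, so the tenfold fall cannot be taken as reduced transformation or bacterial antagonism. Compare the RFP fits, provided that construct shares no transcribed sequence with the hairpin. Stable RFP efficiency would point to silencing alone, while any RFP decline would estimate the general density effect. Then repeat the titration with the same filler strain carrying an empty vector or an unrelated hairpin.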